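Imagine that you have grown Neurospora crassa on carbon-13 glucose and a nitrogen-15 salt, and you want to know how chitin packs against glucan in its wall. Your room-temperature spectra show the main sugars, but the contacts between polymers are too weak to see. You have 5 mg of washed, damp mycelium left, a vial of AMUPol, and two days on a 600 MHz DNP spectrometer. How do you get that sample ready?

Most of us would soak it gently in radical solution, and that can leave the wall with no enhancement at all. Waiting longer does not rescue it. We picture the wall as a sponge, but its polymers are crowded and partly water-repellent, which probably keeps the radical at a distance.

So reach for a mortar. Make fresh 10 mM AMUPol in d8-glycerol, heavy water and ordinary water, 60:30:10 by volume. Put 50 microliters on your mycelium and grind for a full 10–15 minutes. This matters more than being delicate or fast.

Load about 3 mg into a sapphire rotor, cool to around 100 K, and divide the microwave-on intensity by the microwave-off intensity at 99–105 ppm. Bright glycerol peaks prove nothing about the wall. Hope for a ratio around thirty and a buildup time of 3–5 seconds, and regrind if only the solvent responds. Lose that factor of thirty, and an hour's experiment takes over a month.

These targets have little testing across species, so trust your own measurement. And if you worry about damage, compare conventional spectra before and after grinding.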